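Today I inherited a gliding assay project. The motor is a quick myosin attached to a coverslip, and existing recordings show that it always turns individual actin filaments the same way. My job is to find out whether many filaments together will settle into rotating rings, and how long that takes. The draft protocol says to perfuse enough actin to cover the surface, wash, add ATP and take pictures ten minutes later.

Following that draft, I could wrongly report that rings form slowly or never. Heavy coverage seems to reinforce the streams left by perfusion, trapping filaments that would otherwise curl into rings. Taking later pictures would only partly help.

Instead, I'll adjust the loading to about 15 filaments/µm², close to the threshold for collective gliding, estimating it from labelled filaments per unit area divided by their fraction of the total. I'll film for twenty minutes, expecting stable rings around halfway. That density is only a provisional optimum, so I'll also try somewhat higher and lower ones.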